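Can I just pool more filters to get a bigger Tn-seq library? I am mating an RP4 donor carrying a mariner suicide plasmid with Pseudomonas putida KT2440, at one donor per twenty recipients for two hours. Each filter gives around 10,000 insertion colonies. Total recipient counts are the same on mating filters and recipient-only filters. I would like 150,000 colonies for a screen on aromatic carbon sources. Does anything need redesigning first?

Yes, you can pool more filters, and nothing needs redesigning.

The thing to consider with RP4 delivery is whether donors are killing recipients. Standard suicide plasmids provide no entry exclusion, so a recipient surrounded by excess donors can be mated over and over until it dies. The sign is survival dropping as the donor ratio rises, and the remedy is to have the incoming plasmid express trbK.

Your donors are heavily outnumbered, however, and your recipients survive as well as they do alone. You have no such loss to recover, so stay with your present construct.

Fifteen filters should reach your target, and eighteen would leave a margin. Keep the cell density, ratio and two-hour incubation the same on each one, so that the yield you measured still applies. Resuspend the cells, select for the transposon while counterselecting the donor, and spread them thinly enough to get separate colonies. Scrape and combine these, then sequence a sample of the starting pool, because some colonies will share an insertion site.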